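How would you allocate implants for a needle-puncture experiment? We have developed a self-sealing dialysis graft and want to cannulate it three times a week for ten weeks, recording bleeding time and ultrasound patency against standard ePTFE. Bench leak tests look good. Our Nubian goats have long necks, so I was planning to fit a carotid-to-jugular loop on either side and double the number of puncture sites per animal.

Fit just one loop per goat, assign material and side at random, and add animals if you need more punctures. Any of these grafts may narrow its receiving jugular in about four weeks. With two loops, the head can lose adequate drainage, causing brain edema and death well before week ten.

Leave the second jugular intact and view both veins weekly. Bilateral narrowing needs prompt veterinary attention for the brain's sake, even when cannulation goes smoothly.

The evidence is sparse and labs disagree, so verify the risk by tracking vein diameters in your first cohort.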